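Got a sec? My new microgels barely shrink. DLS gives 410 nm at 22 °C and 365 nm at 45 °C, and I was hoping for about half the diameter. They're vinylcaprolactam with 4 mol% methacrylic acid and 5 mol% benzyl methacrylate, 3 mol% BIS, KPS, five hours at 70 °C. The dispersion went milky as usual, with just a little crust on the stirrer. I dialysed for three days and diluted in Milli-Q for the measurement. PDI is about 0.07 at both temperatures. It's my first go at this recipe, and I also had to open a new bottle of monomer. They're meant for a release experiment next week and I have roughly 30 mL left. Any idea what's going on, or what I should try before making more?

My best bet is that they're already partly collapsed at 22 °C. Benzyl methacrylate is hydrophobic enough to lower and broaden the transition, and protonated methacrylic acid adds to that by hydrogen bonding to the lactam. Both methacrylates and BIS also react faster than vinylcaprolactam, so you probably have a dense core that swells little.

The next candidate is charge, since any ionised acid resists collapse in Milli-Q and can push the transition past 45 °C. Third is poor vinylcaprolactam incorporation, because it hydrolyses in the acidic conditions that unbuffered KPS and methacrylic acid create. The PDI and slight crust are fine, and I'd only suspect the new bottle if a plain batch also fails.

You can separate these in a day with under 1 mL. Run DLS from 5 to 60 °C, allowing ten minutes per step, on fresh dilutions at pH 4 and pH 7, both with about 5 mM salt. Substantial swelling below 22 °C means the transition is too low. Shrinkage that is strong at pH 4 but weak or delayed at pH 7 points to charge. Clumping when hot at pH 4 just means they've lost their stabilising charge. If both curves stay shallow, suspect a dense or vinylcaprolactam-poor network. Dry and weigh another 2 mL, as a low solids yield would support lost monomer.

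For a low transition or dense core, remake with 1 to 2 mol% benzyl methacrylate and 1.5 mol% BIS, ideally fed in gradually. For charge, halve the acid. For hydrolysis, bring the mixture to about pH 6.5 with bicarbonate before adding the vinylcaprolactam. Your safest fallback for halving the diameter is a plain, buffered batch, started this week to allow for dialysis.

Before remaking anything, measure in your release buffer at the intended temperatures. You already have a 30% volume loss, and salt may increase it, so a 2 mL release trial could show that this batch will do.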